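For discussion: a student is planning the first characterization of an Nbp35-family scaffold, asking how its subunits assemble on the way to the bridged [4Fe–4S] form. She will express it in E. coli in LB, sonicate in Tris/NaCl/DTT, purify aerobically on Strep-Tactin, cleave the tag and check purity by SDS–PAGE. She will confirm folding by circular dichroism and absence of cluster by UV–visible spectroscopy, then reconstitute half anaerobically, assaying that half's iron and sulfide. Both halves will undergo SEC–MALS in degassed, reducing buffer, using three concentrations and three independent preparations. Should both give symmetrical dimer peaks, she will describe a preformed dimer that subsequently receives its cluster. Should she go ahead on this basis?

Consider what the bridging cysteines might be holding at each stage. In E. coli, some scaffold molecules may acquire a cluster, while others may pick up zinc, which is available in LB and binds thiolates tightly. Two cysteines from each subunit make a good four-coordinate zinc site, so one ion could join the subunits exactly where the cluster belongs.

During aerobic purification, we expect the labile cluster to decay, but zinc can stay or enter the vacated site. Strep-Tactin avoids introducing nickel, yet Tris and DTT cannot be relied on to strip a tightly bound metal. Zinc has no visible absorption, circular dichroism would show folded protein, and its mass is far too small for MALS to notice. The iron and sulfide assays cover only the reconstituted half and would miss zinc anyway. Every check could therefore pass on a metal-bridged dimer that we are calling empty.

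Could air instead have joined the cysteines as disulfides? DTT during lysis and reducing SEC buffer make that less likely. The tag has been removed, and three concentrations should help reveal weak association caused by high loading. However, a tight zinc bridge could survive dilution and give a symmetrical peak in every preparation.

The dimer may well be real, since this family has a substantial protein interface between its ATPase domains. But her claim concerns the order of assembly, and an intrinsic dimer and a metal-dependent one predict the same result here.

She should go ahead with two precautions. She should measure metals, especially zinc and iron, in the unreconstituted dimer peak by ICP-MS, and repeat SEC–MALS after chelation under reducing conditions, on protein confirmed to be metal-free and still folded. If that remains dimeric, a preformed dimer is well supported in vitro. I'm unsure whether zinc will be present, but confident that her current checks could not exclude it.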